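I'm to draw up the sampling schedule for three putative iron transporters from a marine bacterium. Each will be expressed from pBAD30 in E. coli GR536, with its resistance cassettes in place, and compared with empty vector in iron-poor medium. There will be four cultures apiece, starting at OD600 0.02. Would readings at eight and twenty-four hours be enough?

Two readings would take it on trust that the control behaves normally in between. Yet inherited stocks accumulate things nobody selected them for, and the effects get assigned to whatever is being tested. I remember that a supposedly normal cricket colony can already carry a clock-gene deletion, making controls resemble the knockouts.

My control's hidden cargo is prophage ϕ80, and here the gap would widen. Empty pBAD30 promotes early lysis in GR536, and an unrelated insert can relieve it. After regrowth, I'd see only a lagging control and might announce three transporters.

So the first booking goes to validating that control. I'll run it beside plasmid-free and inactive-insert cultures, in poor and replete medium, reading every six minutes and plotting linearly. Around any stall below OD600 0.25, I'll spin samples down and spot tenfold supernatant dilutions on a sensitive lawn. I'll also allow time to remove the cassettes with FLP, which lessens lysis. The candidates go on the calendar once the inactive-insert control matches the plasmid-free host without an early dip.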